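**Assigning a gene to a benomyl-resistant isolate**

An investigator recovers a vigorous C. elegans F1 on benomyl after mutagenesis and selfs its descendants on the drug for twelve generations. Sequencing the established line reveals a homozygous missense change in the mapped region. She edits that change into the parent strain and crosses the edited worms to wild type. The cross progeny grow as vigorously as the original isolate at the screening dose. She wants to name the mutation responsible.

An F1 survivor sometimes owes its phenotype to two recessive mutations, one of which is lost after the other becomes homozygous. That possibility calls for examining heterozygous variants in the earliest stock, particularly when a single copy of the leading allele fails selection. In this example, the cross progeny carry one edited copy in a clean background and fully reproduce the founder's resistance. The allele is thus dominant and sufficient, so no partner search is warranted. The investigator should report the missense change as causal and proceed to characterize it.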